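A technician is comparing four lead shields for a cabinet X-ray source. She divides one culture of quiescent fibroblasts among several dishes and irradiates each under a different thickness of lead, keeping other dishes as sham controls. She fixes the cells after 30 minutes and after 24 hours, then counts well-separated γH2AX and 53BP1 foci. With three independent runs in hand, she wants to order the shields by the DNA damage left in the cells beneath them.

Subtract the time-matched sham count from each dish's mean foci per nucleus, and rank the shields by that excess. The justification follows from how a count arises.

Suppose that cells under shield i carry B(i,t) induced breaks at time t, and that a fraction p of these appear as foci. With background b(t), the expected count is F(i,t) = b(t) + pB(i,t). The excess is therefore X(i,t) = pB(i,t), and for two shields,

X(1,t)/X(2,t) = (p₁/p₂) × B(1,t)/B(2,t).

When different mutants are compared, p₁/p₂ is unknown. One genotype may lose its foci while keeping its breaks, reversing the order, and a physical assay such as the neutral comet is then required. These dishes, however, come from one culture, are fixed together and have foci that do not merge. Thus p₁ and p₂ are approximately equal, and the order of X is the order of B.

Calculate X at both times for each run, average across runs, and rank residual damage by the 24-hour value. Leave shields tied where the scatter cannot separate them.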